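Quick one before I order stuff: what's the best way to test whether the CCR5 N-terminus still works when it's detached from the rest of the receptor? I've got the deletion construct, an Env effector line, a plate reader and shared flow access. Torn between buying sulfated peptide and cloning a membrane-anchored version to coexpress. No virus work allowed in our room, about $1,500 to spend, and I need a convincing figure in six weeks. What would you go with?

I'd buy the sulfated peptide. It tests detachment directly and gives you a dose response, whereas an anchored version needs cloning and leaves you unsure about expression and sulfation.

Order about 5 mg covering the first 22 residues, sulfated at least on tyrosines 10 and 14, plus the unsulfated match. Get quotes today, since sulfation could take most of your budget and three to four weeks. Ask for mass spectrometry confirming the sulfates, and store neutral aliquots frozen because acid removes them.

While waiting, establish dye transfer with wild-type CCR5, checking that your Env uses CCR5 and your targets express CD4. Confirm surface expression of the deletion with 2D7, which recognises the second extracellular loop. Label effectors and targets different colours, mix 1:1 for three hours at 37°C, then trypsinise and count double positives by flow. Include a gp41 inhibitor control, since stuck pairs can mimic fusion.

The deletion seems to engage slowly, and only with peptide bound, so going straight to 37°C can understate rescue with some Envs. In your first peptide run, also try two hours at about 27°C, just too cool for fusion, then two at 37°C, with peptide throughout. If that helps, keep it and hold wild type at about 18°C.

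For the figure, titrate peptide from about 3 to 200 µM in 50 µL wells on three separate days. Show wild type, deletion alone, unsulfated peptide, peptide on cells lacking CCR5, and rescue blocked by maraviroc.

If the quote is too high or delivery exceeds four weeks, clone the anchored version instead. It may also help if soluble rescue stays weak, because tethering raises the local concentration.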